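Dear colleague,

You might take extra smooth muscle actin staining in a wounded zebrafish heart for activated fibroblasts, as you would in mammals. But the stained cells that accumulate when a metalloproteinase inhibitor blocks regeneration lack a fibroblast reporter.

Likewise, a fly "brain" driver can raise sleep and then lower it, as though the brain were compensating. The drop probably comes from nerve cord neurons that the driver also reaches. Both labels are trusted beyond where they were checked, which brings me to your plan.

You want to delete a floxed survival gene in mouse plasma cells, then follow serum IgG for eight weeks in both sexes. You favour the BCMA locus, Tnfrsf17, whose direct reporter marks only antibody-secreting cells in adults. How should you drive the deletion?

Your adult evidence is like the mammalian heart, and your unexamined nerve cord is the embryo. You could blame plasma cells for a defect arising elsewhere. Because your extra cells belong to an earlier time, and deletion is inherited, you need to restrict when Cre acts.

Constitutive BCMA-Cre labels the entire mouse, probably through brief transcription at the 4- to 8-cell stages, which no direct reporter shows in adults. Your gene might be lost everywhere. Read any candidate's expression at each stage from oocyte through early post-implantation. Here, try CreERT2 induced in adults, with uninduced controls, and compare blood and non-lymphoid tissue from the first reporter litter with Cre-negative littermates before expanding the colony.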